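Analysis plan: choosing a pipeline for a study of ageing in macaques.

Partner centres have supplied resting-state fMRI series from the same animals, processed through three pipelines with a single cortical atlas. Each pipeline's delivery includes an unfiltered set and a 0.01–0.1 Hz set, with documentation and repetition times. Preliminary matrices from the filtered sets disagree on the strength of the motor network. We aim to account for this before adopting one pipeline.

We will verify the delivered processing before ranking documented differences, because a filter that is listed but never applied would be mistaken for a pipeline effect.

For every animal and pipeline, we will calculate the largest absolute difference between the two sets. A value of zero will mark them as duplicates. Power spectra, computed with each centre's repetition time, will establish whether each set is filtered. The criterion will be strong attenuation above 0.1 Hz, as drift removal also reduces slow fluctuations.

We will then apply one band-pass to all sets confirmed as unfiltered. The primary outcome will be the within-animal pipeline gap in z = arctanh(r), for each network, before and after matching. Its change estimates the contribution of any mismatch.

A skipped filter may shift z by several hundredths, but that expectation rests on sparse human evidence, so our own estimate will take precedence. Any verified mismatch will be reported first. Motion handling, smoothing and registration will be described as untested explanations for the residual gap until they have been varied individually.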